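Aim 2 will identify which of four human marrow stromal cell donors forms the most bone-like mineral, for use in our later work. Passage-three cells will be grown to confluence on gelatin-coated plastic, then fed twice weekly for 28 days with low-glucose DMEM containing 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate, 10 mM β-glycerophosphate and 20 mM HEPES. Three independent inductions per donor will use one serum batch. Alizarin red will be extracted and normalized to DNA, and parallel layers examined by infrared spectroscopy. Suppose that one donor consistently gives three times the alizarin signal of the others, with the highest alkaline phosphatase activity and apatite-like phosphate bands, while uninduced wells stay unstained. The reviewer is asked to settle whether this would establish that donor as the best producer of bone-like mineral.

Let's ask what else could give us that result. More cells could give more stain, but we have normalized to DNA. Serum variation and a lucky induction are poor explanations with one batch and three consistent repeats. Gelatin could bind some dye or seed some mineral, but every donor has the same coating and the uninduced wells stay clear. Alizarin alone only reports calcium, but the infrared bands support an apatite-like solid. So we can reasonably believe this donor deposits more calcium phosphate.

Whether it is bone-like depends on how it got there. We add β-glycerophosphate as a phosphate source, and alkaline phosphatase cleaves it whether or not the cells have built a bone matrix. At 10 mM it can release several millimolar phosphate into DMEM that typically holds about 1.8 mM calcium and 0.9 mM phosphate. The same enzyme destroys pyrophosphate, which normally restrains precipitation. HEPES may help too, by resisting the acidification that would keep calcium phosphate soluble. With three or four days between feeds, apatite could form on cell surfaces and debris, and the donor with the most enzyme could win for that reason alone, although results on such precipitation differ between laboratories.

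Do our other observations exclude this? High alkaline phosphatase is expected under either explanation, so it is not independent confirmation. Uninduced wells lack the added phosphate source, so they would stay clear either way. Precipitated apatite gives similar phosphate bands, and protein bands from cells, collagen or gelatin would not show that the crystals sit within collagen fibrils, as they do in bone.

I am confident, then, that this result would not establish the best producer of bone-like mineral, although that donor might still prove to be it. Before choosing, we should compare all four at about 2 mM β-glycerophosphate and examine the layers by electron microscopy with diffraction, looking for aligned apatite within banded collagen fibrils.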